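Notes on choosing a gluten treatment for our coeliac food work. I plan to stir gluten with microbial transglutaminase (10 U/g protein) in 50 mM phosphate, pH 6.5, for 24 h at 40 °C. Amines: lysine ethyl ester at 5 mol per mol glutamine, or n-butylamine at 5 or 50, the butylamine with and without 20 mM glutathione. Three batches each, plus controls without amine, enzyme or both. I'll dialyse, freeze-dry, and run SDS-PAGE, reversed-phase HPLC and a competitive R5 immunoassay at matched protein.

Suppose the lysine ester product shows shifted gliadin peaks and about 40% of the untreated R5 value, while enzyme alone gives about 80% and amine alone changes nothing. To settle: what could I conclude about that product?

I could conclude that the enzyme and lysine ethyl ester together modify the gliadins and lower R5 reactivity by about 60%, most probably by attaching the ester to glutamine residues.

Amine alone changes nothing, so neither carried-over reagent nor incubation with it explains the fall. The HPLC shifts give separate evidence that the proteins have changed, and the chemistry fits, since R5 recognises glutamine-containing motifs such as QQPFP.

Could the enzyme simply be cross-linking or deamidating the gluten, making epitopes harder to extract or recognise? The enzyme-only control puts those effects at about 20 percentage points. Added amine competes with both reactions for the same enzyme intermediate, so their contribution should, if anything, be smaller in the complete mixture. They are unlikely to explain a fall to 40%, and matching protein accounts for differences in overall recovery. Provided the three batches agree, the halving from 80% to 40% is a real effect of supplying the amine to the enzyme.

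This conclusion concerns antibody recognition, which does not measure coeliac T-cell stimulation. Gluten retaining 40% of its signal also still reads as hundreds of thousands of milligrams per kilogram, against a gluten-free food limit of 20 mg/kg.

I would record the product as modified gluten with substantial but incomplete masking of R5 epitopes, and rank it against the butylamine products, using the 5 mol treatment without glutathione as the direct comparison.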